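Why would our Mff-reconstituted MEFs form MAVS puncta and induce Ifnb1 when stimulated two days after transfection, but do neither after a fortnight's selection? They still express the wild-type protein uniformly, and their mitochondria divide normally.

My best bet is that stably expressed Mff has become excessively phosphorylated at its AMPK site, Ser146 (numbering varies by isoform). Phosphorylated Mff drives fission, but MAVS clustering needs the unphosphorylated form. Why stable expression does this is unclear.

Compare the phospho-Mff to total Mff ratio and phospho-AMPK in stable, transient and parental cells, using freshly fed, subconfluent cultures. Two hours of 2 mM AICAR or 20 µM compound C gives high and low references. If the ratio is raised, return to transient expression or make a stable S146A line, alongside wild-type, S146D and empty-vector controls. S146A should rescue, but largely escapes AMPK regulation.

Otherwise, transfection may have temporarily primed the cells, since plasmid DNA activates cGAS and STING, and the resulting interferon raises RIG-I and MDA5 levels. Compare parental, knockout and stable cells after no pretreatment, empty plasmid 48 hours earlier, or overnight IFN-β at about 100 U/ml. Measure Ifnb1 with and without stimulation, plus baseline Isg15. If priming restores only the stable cells, both priming and Mff are needed. If it restores the knockout equally, the apparent rescue was independent of Mff.

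Next comes dose. Selection can favour low expressers, so titrate with an inducible construct if total Mff differs on your blot.

Finally, selection may have stressed the cells or enriched poor responders. Give them a week off drug and blot for RIG-I, MDA5 and MAVS. If they remain unresponsive, make fresh lentiviral pools, taking parental cells through the same selection as a control.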